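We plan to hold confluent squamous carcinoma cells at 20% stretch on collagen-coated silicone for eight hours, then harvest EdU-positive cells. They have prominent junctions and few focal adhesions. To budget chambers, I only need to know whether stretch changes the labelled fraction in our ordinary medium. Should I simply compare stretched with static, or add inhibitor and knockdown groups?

You're applying one force to two kinds of adhesion, and competing signals can leave a total unchanged. Specifically, stretch can activate growth-promoting focal adhesion kinase despite few visible adhesions, probably masking inhibition from junctions. Results vary among labs, so anyone asking what junctions contribute should check by inhibiting the kinase before and during stretch, knockdowns included.

But that misleads only when the total is taken for one of its parts. Your harvest depends on the total itself. If two signals cancel, the labelled fraction really is unchanged, and that's the number to budget with.

Use the simple comparison. Run stretched and static chambers side by side in ordinary medium, label as you will for the harvest, and take the ratio within each independent experiment.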